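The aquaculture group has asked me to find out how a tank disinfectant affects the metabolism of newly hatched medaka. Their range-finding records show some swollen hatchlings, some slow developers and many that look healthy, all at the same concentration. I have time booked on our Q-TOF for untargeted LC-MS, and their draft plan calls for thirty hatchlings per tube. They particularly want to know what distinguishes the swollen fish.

If I grind thirty together, I average the swollen fish with the healthy ones and lose the contrast they want. Do I even need that much tissue? On a sensitive Q-TOF, one zebrafish larva at 96–120 hours can give as many quality-filtered features as ten. I will aim for one scored hatchling per replicate.

Medaka are an extrapolation, though, and results are mixed between labs even for zebrafish. First I will extract one, two and ten hatchlings and compare filtered counts, precision and the metabolites we care about. Only a clear loss would justify pooling.

Then I need about three concentrations causing 1–20% lethality, allowing also for severe effects such as failed hatching. I will expose about 16 embryos per concentration in separate wells, alongside same-clutch vehicle controls. Each survivor gets its own score and freezer tube, and I will analyze 8–12 per condition, both normal and abnormal.

I will freeze-dry each fish, bead-mill it in 500 µL of 80% isopropanol, centrifuge, and inject 20 µL for reversed-phase and 4 µL for HILIC in both polarities. Spare controls become a pooled reference at one hatchling equivalent. Every batch gets blanks, about five reference aliquots and a 50–200% dilution series.

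I will keep features with a reference median at least 2.5 times the blank median, a positive dilution slope with R² above 0.64, reference relative standard deviation below 60%, and detection in at least 80% of dilution and biological samples. Then I will divide by the batch reference median, followed by the same-clutch control median.

Finally, I will label phenotypes on a principal component plot, checking later components for treatment patterns. If increased features dwindle with dose while decreased ones multiply alongside severe delay, I will suspect general toxicity and interpret a lower concentration. None of this will tell me whether the metabolic changes cause the swelling.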